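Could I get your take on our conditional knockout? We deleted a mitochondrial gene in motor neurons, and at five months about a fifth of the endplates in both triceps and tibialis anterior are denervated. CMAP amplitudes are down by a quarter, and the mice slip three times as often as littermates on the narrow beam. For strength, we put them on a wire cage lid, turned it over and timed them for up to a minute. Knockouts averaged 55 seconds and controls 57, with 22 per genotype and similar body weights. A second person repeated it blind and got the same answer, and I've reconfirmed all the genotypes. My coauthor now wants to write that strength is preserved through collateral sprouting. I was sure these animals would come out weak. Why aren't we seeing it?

Your test is probably too easy to reveal weakness. On a lid, impaired mice can match controls by keeping still, hooking their hind paws and wrapping their tails, so even a repeatable null with 22 per genotype leaves room for a large deficit. Means of 55 and 57 seconds also suggest that most mice reached the cutoff. Count how many did, then:

1. Film the lid test, scoring time moving, hooking and tail wrapping to see whether yours compensate. A ten-minute cutoff with survival analysis addresses the ceiling, but compensation remains possible, even on mesh.
2. Hang them from a 3 mm metal rod, about 90 cm long, between posts 60 cm above padding, where they must lift their hindquarters and travel. Record hind paw lifting and time to fall in three 60-second trials, counting reaching a post as success. Compare each trial separately, since controls may improve, censoring successes.
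3. Measure forelimb and all-limb force on a grip meter, averaging five pulls blind to genotype, since the rod also demands coordination.
4. If both are normal, compare tibialis anterior tetanic force under nerve and direct muscle stimulation. Lower force through the nerve indicates fibers that are functionally disconnected.

Your coauthor could be partly right, because sprouting and reserve capacity can mask modest denervation. However, fully effective reinnervation should largely restore endplate occupancy and CMAP amplitude, and yours are both reduced. The claim would need direct evidence, such as terminal sprouts in your existing endplate preparations or enlarged motor units. For now, I'd write that hang time did not differ, but strength remains unresolved because compensation or the cutoff could conceal weakness.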